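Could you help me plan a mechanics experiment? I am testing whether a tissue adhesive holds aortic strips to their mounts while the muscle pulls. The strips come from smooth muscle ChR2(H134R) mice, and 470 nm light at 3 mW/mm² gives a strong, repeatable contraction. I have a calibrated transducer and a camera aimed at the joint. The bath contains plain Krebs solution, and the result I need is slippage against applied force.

These contractions arise when light opens ChR2, depolarizing the muscle and recruiting its native calcium channels. At your intensity, additional calcium probably enters through ChR2 itself, and long exposures can alkalinize the cells. That becomes a problem when tension is used to judge L-type channel block, since force then survives an effective blocker.

Your readout is slippage against measured force. The joint bears the same load whichever way calcium got in, so keep the bright setting. You have no need for a nifedipine calibration.

Mount the strips with a consistent bonded area, curing time and resting tension, and let them equilibrate. Synchronize the camera with the transducer and capture a baseline. Illuminate until tension levels off, allowing about seven minutes, then let each strip relax fully before repeating.

Plot displacement at the joint against the force actually recorded in each cycle, and note whether the joint returns to its starting position. Treat each separately glued strip as one replicate. If nothing slips, report that the bond held up to the largest load reached.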